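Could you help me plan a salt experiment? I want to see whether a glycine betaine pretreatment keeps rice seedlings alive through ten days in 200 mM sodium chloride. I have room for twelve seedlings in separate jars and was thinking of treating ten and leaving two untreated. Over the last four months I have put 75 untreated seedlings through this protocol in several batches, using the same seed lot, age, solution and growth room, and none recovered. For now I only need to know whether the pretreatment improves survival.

A quick verdict that two controls are too few would cost you treated plants for little gain. That objection applies when a supposedly lethal dose comes from someone else's setup or from very few plants. A good share of untreated seedlings might then live, and you would need to split your twelve evenly. Your 75 recent deaths under the same protocol already establish the baseline, so go ahead with ten and two.

1. Set a cautious reference rate. With no survivors among n plants, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n). For 75, that comes to about 4%.

2. Draw lots for the two control seedlings and for jar positions. Keep the protocol as it has been, and handle all twelve alike apart from the glycine betaine.

3. Write down the scoring day and the definition of survival, matching your earlier batches. Choose an injury measure now as well, such as electrolyte leakage, and apply it to both groups. A green seedling can still be damaged.

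4. Fix the decision rule. At 4% survival, the binomial chance of at least two survivors among ten is about 0.06, and the chance of at least three is about 0.006. Take three or more as evidence of protection. If the pretreatment really saves half the plants, you will reach that threshold about 95% of the time, although you could miss a weak benefit.

5. Look at the controls first when you score. If both die, the run is consistent with your records and you can apply the rule. If either lives, check the solution and the room, and repeat with equal groups before making a claim.

6. Report the treated count, the concurrent control count and the earlier 75 separately. State that you tested against the upper limit of untreated survival, and that the conclusion applies to this seed lot and salt exposure.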